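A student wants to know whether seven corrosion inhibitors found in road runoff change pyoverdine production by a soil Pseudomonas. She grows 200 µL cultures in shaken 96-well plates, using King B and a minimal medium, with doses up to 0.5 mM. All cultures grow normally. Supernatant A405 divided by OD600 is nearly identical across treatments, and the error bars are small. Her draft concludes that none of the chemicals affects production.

**Question 1. Why does agreement between the media fail to establish her conclusion?**

Both were tested in one kind of vessel. Wells may supply too little oxygen for full production, leaving controls low and inhibition hidden. Her data support a statement about microplate cultures only.

**Question 2. Which experiment should come next?**

She should retest all seven at 0.5 mM in flasks one-tenth full, shaken at about 180 rpm, confirming normal growth. Parallel plates should share the inoculum, screened medium, solvent and temperature. Each format gets solvent controls and at least three biological replicates, sampled at comparable phases. After subtracting chemical-only blanks, she calculates R = (treated A405/OD600)/(control A405/OD600), with a confidence interval, for each format.

**Question 3. Suppose a chemical lowers R only in flasks. What follows?**

She reports both outcomes and measures a dose response in flasks. She cannot yet blame oxygen, because mixing, dispersal and sorption to plastic also differ. Varying the fill of identical flasks, ideally while measuring dissolved oxygen, would probe that. Nor should she generalize, as little is known about how widely such masking occurs.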